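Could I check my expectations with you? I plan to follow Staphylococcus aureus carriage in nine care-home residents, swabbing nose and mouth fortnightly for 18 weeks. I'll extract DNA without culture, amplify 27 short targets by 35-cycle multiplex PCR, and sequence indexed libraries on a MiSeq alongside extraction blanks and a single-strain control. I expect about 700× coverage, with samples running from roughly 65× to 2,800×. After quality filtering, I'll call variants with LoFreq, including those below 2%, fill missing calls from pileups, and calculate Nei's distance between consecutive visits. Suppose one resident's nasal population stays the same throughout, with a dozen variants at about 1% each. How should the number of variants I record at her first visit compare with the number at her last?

An unchanged population ought to give the same count twice, provided you can see 1% variants equally well at both visits. Can you? At 2,800×, each variant gets about 28 reads, so most should be called. At 700× it gets about seven, which is borderline and depends on base quality. At 65× it averages less than one, and LoFreq will call essentially none.

Pileup filling helps, but at 65× roughly half the variants won't appear in a single read, and a lone read could be an error. Your blanks and single-strain control can expose false calls, but can't restore missed ones. I'd compare visits at a common, adequate depth, resequence shallow samples, treat poorly covered sites as unknown, and use replicate PCRs to see how much Nei's distance arises from sampling alone.

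So the counts could differ sharply, with the deeper sample usually showing more. A deep first visit and a shallow last one could give twelve variants and then a few or none, with nothing lost from her nose.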